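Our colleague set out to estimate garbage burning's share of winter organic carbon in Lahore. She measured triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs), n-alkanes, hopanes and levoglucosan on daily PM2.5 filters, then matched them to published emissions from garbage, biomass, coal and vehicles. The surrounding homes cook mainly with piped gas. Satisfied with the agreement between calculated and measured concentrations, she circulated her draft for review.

Most analysts would start as she did, fitting the large sources and trusting triphenylbenzene to fix the garbage contribution. However, a chemical mass balance also has to explain shared species such as benzo[ghi]perylene. Gas can supply much of that PAH while emitting only a percent or two of the organic carbon. Without gas, garbage may rise by roughly half to cover the deficit, with almost no change in R² or χ².

She should add natural gas to the base run, although it has no unique tracer, and keep her original as a sensitivity case with otherwise identical settings. She should then compare all contributions and inspect the modified pseudo-inverse normalized matrix to see which species control garbage. Calculated triphenylbenzene above the measured value would suggest inflation. Leaving less carbon unapportioned would not vindicate the original.

The revised draft should give a range that also covers alternative garbage and biomass profiles, changed singly. The size of the gas effect is thinly documented, so she needs to measure it through these reruns.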